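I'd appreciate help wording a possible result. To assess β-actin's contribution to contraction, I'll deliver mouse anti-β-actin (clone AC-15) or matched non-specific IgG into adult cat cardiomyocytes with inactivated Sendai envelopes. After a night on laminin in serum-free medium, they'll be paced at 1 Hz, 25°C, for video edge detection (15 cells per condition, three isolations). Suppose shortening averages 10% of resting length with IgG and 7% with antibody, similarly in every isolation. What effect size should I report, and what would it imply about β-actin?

From the myocyte's side, the experiment begins with envelopes fusing into its membrane, followed by a quiet night on laminin and then pacing at 25°C. Fusion could briefly admit calcium, and culture gradually remodels the cell. However, adult cat myocytes tolerate overnight culture well, and your IgG cells go through the same treatment. To explain the difference, that stress would have to fall selectively on the antibody group in every isolation. With matched preparations and controls shortening a healthy 10%, that is unlikely.

Once inside, the antibody has hours to diffuse among myofibrils containing far more cardiac α-actin than β-actin, so could it be binding the wrong isoform? It would need to occupy enough thin filament sites to impair sliding or regulation. AC-15 recognises the β-actin N-terminus, precisely where the isoforms differ, and discriminates well against cardiac actin. Abundance alone is a poor reason to expect substantial binding.

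The antibody should still be present at pacing, but it has bound β-actin without removing it. It may block partners or crosslink filaments, and probably reaches only part of the pool. This limits how you interpret the size of the effect: it cannot tell you what fraction of contraction β-actin supplies.

I would report a fall of 3 percentage points, or a 30% relative reduction, with a confidence interval based on the three paired isolation means. You could write: "Intracellular delivery of anti-β-actin reduced fractional shortening from 10% to 7% of resting length compared with control IgG, a 30% relative reduction consistent across three isolations, supporting a role for β-actin in normal cardiomyocyte contraction." That applies to unloaded shortening at 1 Hz and 25°C, and leaves open whether β-actin acts through structural coupling, calcium handling or another route.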